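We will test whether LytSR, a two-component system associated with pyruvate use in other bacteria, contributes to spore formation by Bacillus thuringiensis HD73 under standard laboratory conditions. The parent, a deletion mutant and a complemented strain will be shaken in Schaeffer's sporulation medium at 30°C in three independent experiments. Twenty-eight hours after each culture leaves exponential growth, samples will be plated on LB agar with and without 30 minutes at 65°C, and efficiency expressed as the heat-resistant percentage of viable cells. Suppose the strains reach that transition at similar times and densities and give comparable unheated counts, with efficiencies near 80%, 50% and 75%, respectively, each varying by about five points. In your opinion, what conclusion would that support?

Since LytSR may affect pyruvate use, we should first ask whether the mutant simply grows badly in Schaeffer's medium and makes fewer spores as a result. To explain a thirty-point drop, that defect should show up as a later transition, a lower density or fewer viable cells. We see none of those. We also time sampling from each culture's own transition and divide by its own viable count, so poor growth is an unlikely explanation. Altered metabolism after growth ends could still be how LytSR affects sporulation, but that would be a mechanism for the effect.

Could the deletion have disturbed a neighbouring gene, or could the strain carry a second mutation? Then restoring lytSR should leave efficiency near 50%. It returns to 75%, within the scatter of the parent's 80%, so we can attribute most or all of the loss to lytSR.

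Now we look at the size. The gap is about six times the stated variation, and because unheated counts are comparable, it reflects fewer heat-resistant cells per millilitre, about five-eighths of the parental yield.

We can therefore conclude that LytSR contributes to efficient formation of heat-resistant spores in HD73 under these conditions, but is not essential for it. The deletion causes a moderate defect that complementation largely restores. Which stage is affected, and whether pyruvate use is the link, are questions for follow-up work.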